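Why might a good protease inhibitor leave a blot almost unchanged? On endothelial cells in serum, annexin A2 is cut by both plasmin and a chymotrypsin-like enzyme. Their products look alike, so the protein stays intact only when both are blocked.

Similarly, a drug that enlists two enzymes to degrade its target can remain potent after being altered to enlist one, probably helped by greater accumulation inside cells. Each readout conceals a loss because a second route remains.

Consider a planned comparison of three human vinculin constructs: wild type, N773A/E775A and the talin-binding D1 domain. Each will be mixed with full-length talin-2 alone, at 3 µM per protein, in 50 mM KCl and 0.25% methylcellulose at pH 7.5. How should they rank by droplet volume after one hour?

The mutant removes a single constraint, and such a change stays invisible if another is sufficient. Vinculin has two head–tail contacts, each able to keep it closed, just as each protease can cut annexin. The mutant will therefore tie with wild type at essentially zero. D1 fails too, probably because it binds talin dimers without connecting them. The three blanks would falsely suggest that autoinhibition is irrelevant.

As with the paired inhibitors, both routes must be dealt with at once. Include a fourth construct, full-length vinculin combining N773A/E775A with the tail substitutions K944Q, R945Q and K1061Q. This is the one that condenses closed talin-2. Titrate it from 1 to 6 µM, and compare all four at a concentration giving spherical droplets that fuse.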